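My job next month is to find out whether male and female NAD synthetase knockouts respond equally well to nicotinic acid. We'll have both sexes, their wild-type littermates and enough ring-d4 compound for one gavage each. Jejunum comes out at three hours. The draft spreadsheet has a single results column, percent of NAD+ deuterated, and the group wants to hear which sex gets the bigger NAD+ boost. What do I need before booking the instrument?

That column won't do. With the synthetase gone, labeled nicotinic acid increases unlabeled NAD+ in the small intestine. Both sexes could show tiny percentages while their pools grow substantially, and I'd have no idea which grew more.

What matters most, then, is a baseline. I need saline animals for every combination of sex and genotype, because I can't assume they start level. I also need weighed tissue and standard curves, so that I get real amounts.

I'll acquire M+0 through M+4 and remove the natural isotope contribution. M+0 is my unlabeled pool, M+3 and M+4 hold the retained rings, and the sum of all channels is my total. Each gets its own column, and each gets Δ = dosed mean − matching saline mean.

People will ask where the light NAD+ comes from. A base swap by BST1 is one candidate, but these samples can only speak to the route, so I'll keep enzyme claims out of the report.

My headline number will be female Δtotal minus male Δtotal in the knockouts, with its confidence interval.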